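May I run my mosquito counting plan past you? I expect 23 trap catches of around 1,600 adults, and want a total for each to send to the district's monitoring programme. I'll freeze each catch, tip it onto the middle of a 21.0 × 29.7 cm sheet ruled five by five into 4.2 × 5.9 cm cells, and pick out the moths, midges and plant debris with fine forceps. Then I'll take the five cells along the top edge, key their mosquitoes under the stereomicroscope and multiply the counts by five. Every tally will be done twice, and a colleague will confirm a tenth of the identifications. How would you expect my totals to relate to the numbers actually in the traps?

Let's follow one mosquito out of the freezer. It is dead, perhaps with its legs tangled among its neighbours', and it falls onto the middle of the sheet. It slides a few centimetres down the heap and stops. While we pick out moths and debris, it thaws and may get nudged, but no step spreads it across the paper. It might lose scales or a leg, which can hinder identification, but it remains countable and stays near where it landed.

Now we ask how it could reach the top row. Depending on the sheet's orientation, that row begins about 6 or 9 cm from the centre, and its corner cells are farther away still. Our 1,600 adults amount to a few grams, making a loose pile perhaps 10 cm across as a rough estimate. Mostly strays will reach the cells we count.

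Multiplying by five assumes that those cells hold a fifth of the catch, or about 320 mosquitoes. Mild patchiness after deliberate spreading would give us tolerable scatter, but here we create a central heap and always sample its margin. If, for illustration, 40 reach that row, we report 200 instead of 1,600. Repeating the tally and confirming identifications would only verify those 40.

We should therefore expect totals far below the true numbers, sometimes near zero, with a shortfall that varies too much between pours to correct afterwards. After cleaning each catch, we should gently separate clumps, mix and spread the mosquitoes evenly over all 25 cells, then choose five cells at random and multiply their count by five. Fully counting the first two or three catches will check the spreading before we send totals to the district.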